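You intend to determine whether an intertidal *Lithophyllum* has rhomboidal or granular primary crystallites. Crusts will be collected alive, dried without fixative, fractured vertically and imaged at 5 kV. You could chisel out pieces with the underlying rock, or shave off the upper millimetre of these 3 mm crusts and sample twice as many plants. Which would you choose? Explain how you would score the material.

Model answer: Acidic fixative can damage carbonate, but these samples will never meet any.

The important difference is that one method leaves a layer behind. When parts of a body show a character unequally well, collecting only the accessible part may discard the best evidence, and extra individuals cannot restore it.

Shavings will consist mostly of perithallus and surface cells. Primary crystallites often appear irregular in the perithallus, and only occasionally form clear rhomboids in epithallial walls. Many shavings could therefore agree on a granular type even if the plants have rhomboidal plates.

I would chisel, in order to keep the hypothallus. One might expect this old tissue to be the most altered, but observation suggests that it has the clearest plates. At low magnification I would locate the cells resting on the rock, then close in on the junctions between filaments. I would score only the outermost wall layer, looking for thin, face-on rhomboids about 0.3–0.4 µm across and excluding radial rods and the lumen lining. As the evidence is limited and inconsistent between laboratories, I would test the preference on these same fractures, recording several hypothallial and perithallial cells separately.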